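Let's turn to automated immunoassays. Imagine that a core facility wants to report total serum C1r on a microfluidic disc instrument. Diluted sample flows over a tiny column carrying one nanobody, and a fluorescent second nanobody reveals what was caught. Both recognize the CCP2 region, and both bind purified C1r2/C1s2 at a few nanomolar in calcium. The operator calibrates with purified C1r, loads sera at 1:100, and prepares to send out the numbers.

A report sent at this point could say that there is hardly any C1r in sera that actually hold tens of micrograms per milliliter. Why? The calibrator is free protein, whereas in blood C1r travels with C1s and C1q as C1, and that assembly probably buries the sites we need. Notice that the affinity test never included C1q, and never asked both nanobodies to bind together.

Some of you will calculate that a hundredfold dilution should make C1 fall apart. Don't stake the assay on it. Serum can stay silent at that dilution even when you add no calcium.

Instead, take the calcium away, because the complex depends on it. Put 5 mM EDTA into your calcium-free diluent, and use that for every serum dilution and every calibrator.

Now, this advice comes from a single nanobody pair on ELISA plates, so test it on the disc. Measure serum and free C1r, each with and without the chelator. If serum alone brightens, you have evidence of uncovered epitopes. And if you ever want intact C1 or its activity, leave EDTA out.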